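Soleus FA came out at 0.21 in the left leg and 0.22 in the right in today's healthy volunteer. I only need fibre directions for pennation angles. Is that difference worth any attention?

No, a difference of 0.01 is within ordinary scan-to-scan and side-to-side variation, and both values are normal for healthy soleus. You can go ahead with the pennation angles.

Those depend on the principal eigenvector, which is usually well defined at this FA provided the SNR is adequate, roughly 25 or more in the b = 0 images. Your time is better spent on the things that do affect the angles:

- Look at the colour direction map or a few tracts. Directions should vary smoothly within each compartment, and fibres should run obliquely to the aponeuroses.
- Measure the anterior and posterior soleus separately, because their fibres run in different directions and a whole-muscle average means little.
- Keep your seeds a voxel or two inside the muscle, away from fat and vessels, and stop tracts at the aponeurosis so they don't run along it.
- Calculate the angle relative to the local aponeurosis or the muscle's line of action, and say which you used. The scanner axis would make it depend on how the leg was lying.

If you plan to compare legs or volunteers, hold the ankle at the same angle each time, since soleus pennation increases with plantarflexion.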